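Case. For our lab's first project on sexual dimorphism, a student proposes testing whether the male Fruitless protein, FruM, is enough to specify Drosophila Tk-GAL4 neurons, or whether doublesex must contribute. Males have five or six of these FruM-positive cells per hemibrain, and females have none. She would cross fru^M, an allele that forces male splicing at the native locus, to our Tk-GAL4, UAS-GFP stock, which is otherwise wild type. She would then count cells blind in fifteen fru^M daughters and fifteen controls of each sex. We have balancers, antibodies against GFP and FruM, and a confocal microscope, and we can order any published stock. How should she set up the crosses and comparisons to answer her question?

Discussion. The logic is appealing, because an XX fly making FruM still splices doublesex in the female way. If the cells appear, male Doublesex is unnecessary. But what would she conclude if the daughters had none, or only two?

Her cross gives fru^M/+ females, with one male-spliced copy where normal males have two. A shortfall could therefore reflect dose. From what I know of fru, one copy generally serves a male well, which weakens that worry. Still, these daughters also carry an intact, female-spliced homologue, and we would be assuming it has no influence on the engineered allele's output in these particular cells. Forcing the splice doesn't guarantee normal expression. That is only a risk, but it would look exactly like a requirement for doublesex. Staining wouldn't settle it either, since she can't measure FruM in missing cells. Putting the allele over a fru deficiency removes that ambiguity and gives her brothers with an identical fru genotype.

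Could the marker mislead us? FruM might switch on Tk-GAL4 in cells that females already possess. That still counts as specifying this identity, so it needs no extra experiment unless she wants to claim cell survival. Sample size doesn't trouble me either, as fifteen brains will easily separate five cells from none.

So I would order fru^4-40, which I know as a deficiency that supplies no FruM, and use the balancers to combine it with Tk-GAL4 and UAS-GFP. She should cross virgins of that stock to balanced fru^M males and, in parallel, to males carrying the normally spliced control allele fru^C. Using reporter mothers delivers any X-linked transgene to both sexes. She then stains for GFP and FruM and counts blind in fifteen non-balancer flies of each sex from each cross.

The deciding comparison is fru^M/fru^4-40 daughters against their brothers, with the fru^C flies confirming the usual dimorphism. Five or six cells in those daughters would mean FruM suffices without male Doublesex, although female Doublesex remains present. Fewer than their brothers would implicate another sex difference, most probably doublesex.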